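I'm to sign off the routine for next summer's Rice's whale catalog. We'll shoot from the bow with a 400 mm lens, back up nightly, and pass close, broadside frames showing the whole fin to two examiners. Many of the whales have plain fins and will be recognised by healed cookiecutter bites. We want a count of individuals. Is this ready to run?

One step throws out evidence before any examiner sees it, on a standard set by the classic good specimen. Such standards fail selectively, removing real cases that show themselves in some other way. I'm reminded of HIV antibodies whose inhibition of a strain levels off below half. Demand 50% inhibition, and their real activity goes down as none.

Our classic specimen is a fin outline, which foreshortens at an angle. But healed bites are hollows. If I lose the frames that show them, a plain-finned whale could enter the catalog twice, and our count would run high.

Oblique views can make these scars easier to see, probably through shading, though the gain hasn't been measured. So the broadside cutoff has to go. I'll keep every frame with readable detail, at any angle or distance, including clear views of unmarked animals. For body marks I'll add focus (1, 4 or 9) to contrast (1, 3 or 9), calling 7 or less good or better. Angle and fin visibility will go into a separate fin grade, which will never disqualify a scar photograph.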